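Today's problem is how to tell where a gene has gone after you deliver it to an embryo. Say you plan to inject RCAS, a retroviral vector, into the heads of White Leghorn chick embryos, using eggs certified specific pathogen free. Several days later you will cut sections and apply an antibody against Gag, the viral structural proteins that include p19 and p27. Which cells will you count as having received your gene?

You cannot say yet. In some certified White Leghorn flocks, embryonic heads stain for both proteins without any injection, and the staining mimics infection. Positive and negative embryos can share a flock, so a couple of blank controls won't do. Stain serial sections from about eight uninjected embryos at your stage, alongside infected and secondary-only controls. If all eight are blank and the controls work, trust Gag for recurring patterns. If any stain, change to a flock that passes, or validate another marker, such as anti-RSV A antiserum for subgroup A vectors.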